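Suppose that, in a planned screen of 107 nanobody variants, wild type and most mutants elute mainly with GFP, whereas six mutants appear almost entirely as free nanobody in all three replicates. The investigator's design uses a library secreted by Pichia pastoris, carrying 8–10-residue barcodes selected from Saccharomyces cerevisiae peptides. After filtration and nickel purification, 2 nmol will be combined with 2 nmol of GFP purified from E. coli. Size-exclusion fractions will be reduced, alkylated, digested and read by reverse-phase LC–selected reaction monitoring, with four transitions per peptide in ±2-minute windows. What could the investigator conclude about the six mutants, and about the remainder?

I'll start with amounts: 2 nmol across 107 variants is about 19 pmol each, ample for femtomole-sensitive monitoring even after fractionation.

Could contaminant peptides impersonate these yeast-derived barcodes? The pool weighs roughly 30 µg, so a 50 kDa host protein at 1% would supply about 6 pmol. That is appreciable, but it would need to yield an identical peptide, or match the precursor, four transitions and retention time. Pichia secretes relatively few proteins, nickel purification removes most, and its sequences often differ from those of Saccharomyces. To make a true binder look 90% free, the contaminant would also have to supply roughly 170 pmol specifically in the free fractions, which is implausible. GFP is abundant enough, but its few peptides are easily checked and would mainly add signal to the bound fractions.

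I also wonder about saturation. Assuming a few hundred microlitres, both partners are at several micromolar, far above a nanomolar dissociation constant. Competition for equimolar GFP and tens of minutes on the column will expose large affinity losses, but a severalfold weaker variant could still elute bound. GFP running short would not exclude the same six each time unless they competed poorly.

I would conclude that the six have substantially impaired GFP binding, through either lost contacts or disturbed folding, which individual binding and stability measurements could distinguish. The remainder that elute with GFP retain binding under these conditions, although their affinities need not equal that of wild type.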